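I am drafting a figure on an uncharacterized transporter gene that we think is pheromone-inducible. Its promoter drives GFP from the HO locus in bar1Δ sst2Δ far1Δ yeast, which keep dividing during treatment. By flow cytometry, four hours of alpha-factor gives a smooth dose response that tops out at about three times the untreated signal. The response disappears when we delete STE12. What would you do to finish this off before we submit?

Repeat the titration beside constitutive reporters, and normalize everything to side scatter before calling this induction. Pheromone can give sensitized cells three- to fourfold more GFP whatever the promoter, which could explain your entire effect. This general rise also depends on dose and Ste12, and far1Δ cells still shmoo and show it.

1. Integrate PGK1-GFP and TDH3-GFP separately at HO in your background. Include both strains and the reporter-free parent at every dose.
2. Keep shmoos inside your gates, and subtract the matching parent signal.
3. Divide by linear side scatter, then calculate treated over untreated. Trust this correction only if the controls come out close to one.
4. Cross-check by dividing your raw fold change by theirs, propagating replicate error from both.

Plot raw and corrected curves together. A corrected curve that stays at one shows no detectable specific regulation, while a clear departure deserves RT-qPCR. Until then, write that fluorescence per cell rose about threefold in a Ste12-dependent manner, and that this does not separate promoter regulation from a general increase in reporter.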